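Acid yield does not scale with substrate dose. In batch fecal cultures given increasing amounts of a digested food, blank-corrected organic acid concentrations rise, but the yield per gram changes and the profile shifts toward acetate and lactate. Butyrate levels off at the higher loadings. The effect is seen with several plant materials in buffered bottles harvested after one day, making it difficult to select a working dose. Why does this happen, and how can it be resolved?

The likeliest cause is that acid production overwhelms the buffer. As pH falls toward 5.5 and below, fermentation slows and lactate conversion to butyrate falters, while acid-tolerant bifidobacteria and lactic acid bacteria keep making acetate and lactate. High doses may also be unfinished at 24 hours, or run short of nitrogen. Sugars left from digestion worsen the early acid surge and can be removed by dialysis.

To distinguish these, run 2.5, 5, 10 and 20 g/L dry substrate with one inoculum, measuring pH and acids at 0, 6, 24 and 48 hours. Calculate yields from each bottle's change since time zero minus the blank's change, since even dialyzed digests can bring in acids of their own. Repeat the top dose with stronger buffer, such as 100 mM phosphate, and separately with extra peptone, each with its own blank. Recovery with buffer implicates pH, recovery with peptone suggests nutrient limitation, and catching up by 48 hours at a steady pH indicates insufficient time.

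Choose the highest dose at which pH stays above about 6, little lactate remains and yield per gram matches the next dose down. This is often 5 to 10 g/L. Set it using your most fermentable material and apply it to all of them. Very low doses can mislead because the blank dominates the result.

If high loadings are essential, use pH-controlled vessels. Comparing yields as acid carbon, including lactate, also helps, because one butyrate contains the carbon of two acetates.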